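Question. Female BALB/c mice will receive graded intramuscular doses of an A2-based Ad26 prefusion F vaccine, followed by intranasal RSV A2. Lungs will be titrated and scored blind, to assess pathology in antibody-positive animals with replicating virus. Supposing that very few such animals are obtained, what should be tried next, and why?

Model answer. The design requires immunity to be detectable yet inadequate against a perfectly matched challenge. Where protection switches on almost as soon as a response appears, subjects are either unresponsive or protected, and a heavier challenge may not create an intermediate class.

This is established for the vaccine in cotton rats, where tenfold more A2 gives almost no seropositive breakthrough and tends to raise background alveolitis. In mice it is a suspicion, but escalating could waste animals and obscure the pathology.

I would instead pair a heterologous strain with marginal vaccination. In cotton rats, that means RSV B Wash 18537 at the standard 10⁵ pfu, after 2×10⁵ to 6×10⁵ viral particles. These amounts need recalibrating for mice. Confirm that the B strain replicates in unvaccinated mice, titrate the vaccine in two- to threefold steps towards three quarters seroconversion, and count the seropositive, infected animals before scaling up.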